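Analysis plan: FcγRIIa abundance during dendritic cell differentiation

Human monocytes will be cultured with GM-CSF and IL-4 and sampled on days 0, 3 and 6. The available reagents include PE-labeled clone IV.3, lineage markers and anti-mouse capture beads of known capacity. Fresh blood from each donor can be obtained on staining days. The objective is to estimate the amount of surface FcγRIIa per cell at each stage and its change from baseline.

Sample preparation. All FcγRIIa measurement tubes, on all days, will receive an FcγRIIb pre-block. IV.3 binds both receptors at saturation, so any FcγRIIb gained during differentiation could be misread as FcγRIIa. Lowering the dose would leave FcγRIIa undercounted.

Washed cells, held on ice in azide buffer, will receive Human TruStain FcX followed by unlabeled 2B6 N297Q (10 µg/mL, about 15 minutes). Saturating IV.3 and lineage markers will be added directly for about 20 minutes before a cold wash.

Calculation. Each run will include beads stained at the same IV.3 concentration, with saturation established separately for beads and cells. Log capacity will be regressed on log fluorescence. The endpoint is the converted sample signal minus the converted fluorescence-minus-one signal, expressed as antibody-binding sites per cell.

Acceptance criteria. Because findings on this cross-reactivity vary among laboratories, donor blood will be stained with and without 2B6. The block must bring B cells near background and spare monocytes, and persistent B-cell staining will prompt a higher dose. A tube lacking Fc block will test for interference.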